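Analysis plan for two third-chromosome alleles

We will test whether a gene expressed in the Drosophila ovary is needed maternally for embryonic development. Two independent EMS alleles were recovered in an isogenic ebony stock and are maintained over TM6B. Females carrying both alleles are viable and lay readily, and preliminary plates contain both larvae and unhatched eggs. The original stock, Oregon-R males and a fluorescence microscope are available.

An unhatched egg can result from the mutation or from recessive defects fixed during inbreeding. The original stock may therefore hatch poorly and conceal a real effect, while balancer siblings mask background defects and may inflate it. Our design rests on using both controls and determining when embryos fail.

We will mate two-allele females, their TM6B sisters and original-stock females to Oregon-R males. For each genotype, we will score 300 to 400 eggs after 48 hours at 25°C and calculate hatching as one minus the fraction unhatched. The controls will be compared first. If they differ substantially, we will not infer a partial maternal effect from hatching alone.

Short collections will be fixed about 50 and 90 minutes after laying, providing at least 150 eggs per cross. After DAPI staining, we will assign cycle ≈ 1 + log2(nuclei) through cycle 8 and estimate later cycles from peripheral nuclei.

We will model cycle by ordinal logistic regression on maternal genotype and collection time. The three pairwise P values, smallest first, will be tested against 0.0167, 0.025 and 0.05, stopping at the first failure.

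The decisive step is to identify from the controls where the background defect acts, such as before completion of the first mitosis. We will exclude embryos stalled there from all three genotypes and refit. Both fits and each excluded fraction will be reported.

A maternal effect will be supported if the controls then agree and the mutant differs from each. If the mutant resembles the original stock, background will remain a sufficient explanation. Detecting a mutation acting at the excluded stage would require outcrossing or transgenic rescue.

Evidence on how widely such background defects occur is thin, so we will rely on our own controls. We will not subtract parental losses as a fixed correction, because the genotypes need not share them equally.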